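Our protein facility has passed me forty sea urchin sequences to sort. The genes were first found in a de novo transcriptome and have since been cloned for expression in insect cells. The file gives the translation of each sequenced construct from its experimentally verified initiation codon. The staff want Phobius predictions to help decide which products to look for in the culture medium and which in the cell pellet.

I will run Phobius once on the sequences exactly as supplied and sort them on that result. Products with a signal peptide and no transmembrane helix go on the medium list. Those with a helix, or with neither feature, go on the pellet list.

The mention of a de novo transcriptome did make me pause. Raw TransDecoder proteins can begin too far upstream, which buries a signal peptide and can lead Phobius to call it a helix. In that situation I would trim to the closest methionine before the helix and try again. But these constructs have verified initiation codons, so the N-termini in my file are the ones the cells will make.

An early helix here is therefore best read as a membrane anchor. Trimming would only give me a prediction for a protein that nobody is expressing. I will compare cleavage sites with a second predictor, note any disputed calls, and send over both lists as predictions for the staff to confirm at the first harvest.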